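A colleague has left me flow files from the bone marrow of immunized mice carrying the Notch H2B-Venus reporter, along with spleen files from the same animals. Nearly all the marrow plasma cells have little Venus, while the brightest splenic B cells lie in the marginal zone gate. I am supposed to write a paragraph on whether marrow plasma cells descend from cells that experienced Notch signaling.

I cannot infer ancestry from this dimness, even with a division correction. In culture, equally divided cells are more often reporter-low as CD138 rises. Also, roughly half of marginal zone cells begin dim despite high Hes1, and those seem the most primed to differentiate. I will gate the splenic histogram at its valley, report that dim fraction, and leave ancestry unresolved. Since the evidence is correlative and from one line, I will propose culturing dye-labeled bright and dim founders separately, then comparing Venus across CD138 levels within each generation.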